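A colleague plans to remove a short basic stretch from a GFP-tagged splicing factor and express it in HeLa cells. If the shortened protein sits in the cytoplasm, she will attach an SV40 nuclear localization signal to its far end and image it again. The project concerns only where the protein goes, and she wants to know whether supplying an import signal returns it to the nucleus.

Her plan is sound. An added signal can mislead when restored co-immunoprecipitation is taken to mean that the deleted stretch serves only for import. That claim would call for a single substitution in the native motif, tested with no extra signal. She is asking only about location, which the microscope shows directly, and she makes no claim about binding. She should image wild type, the deletion and the signal-bearing deletion with a nuclear stain and the same settings. If the last construct is nuclear, she can report that an import signal restores localization.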